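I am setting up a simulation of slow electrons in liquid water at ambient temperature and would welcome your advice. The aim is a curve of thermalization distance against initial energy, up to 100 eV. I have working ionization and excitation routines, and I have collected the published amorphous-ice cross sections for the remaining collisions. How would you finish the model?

Your curve will depend heavily on the elastic input, which should come from the liquid. Ice gives too little deflection even when its values are rightly interpreted as isotropic momentum transfer. The resulting distances are excessive, chiefly below 20 eV, and a scale factor chosen for one region leaves others wrong.

1. Obtain microjet-derived elastic mean free paths and turn them into cross sections through σ_el = 1/(nλ_el), where n = 33.4 nm⁻³.
2. Sample polar angles from the accompanying (dσ/dΩ)sin θ, with random azimuths. If angles are unavailable, scatter isotropically using the liquid momentum-transfer cross section.
3. Use your ice collection for vibrational energy loss.
4. Compare the curve with photoinjection under 2.5 eV and with radiolysis at 8–14 eV, where the root-mean-square target is about 7–8 nm.
5. Should an excess persist around 5–15 eV, explore transient anion capture before touching the elastic input, and show both versions.

Not every laboratory finds the same improvement, so let step 4 decide whether it holds in your code. Matching another ice-based program cannot settle that.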